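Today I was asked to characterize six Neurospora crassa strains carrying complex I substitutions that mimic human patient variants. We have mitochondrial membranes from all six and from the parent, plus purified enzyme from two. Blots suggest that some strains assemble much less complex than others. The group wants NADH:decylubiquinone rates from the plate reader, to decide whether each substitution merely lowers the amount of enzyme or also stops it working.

The choice of electron donor will decide whether these numbers mean anything. Neurospora has alternative NADH dehydrogenases (NDH2), which catalyze the same reaction and could make an inactive variant seem functional and piericidin-resistant. I need deamino-NADH (dNADH), which they barely use. That goes for the purified samples too, because Yarrowia NDH2 can persist through affinity and size-exclusion columns. Whether ours does needs checking.

1. I will examine the purified samples by SDS-PAGE and identify extra bands by mass spectrometry. Yarrowia NDH2 runs near 60 kDa, though ours may differ.
2. My starting buffer will be 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C.
3. Wells get 0.5 µg/mL purified enzyme, or enough membrane for a linear trace, and 200 µM decylubiquinone, with or without 1 µM piericidin A.
4. I will start them with 200 µM dNADH, and a duplicate set with NADH.
5. From the slope of A340 minus A380, I get µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × protein in mg/mL).

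An insensitive rate confined to NADH indicates NDH2. I cannot simply subtract inhibited rates, because a variant might really be resistant. I would consider that only if its inhibited dNADH rate clearly beat the inhibited parent's, and then I would titrate piericidin.

The scarce variants need particular care. A dNADH rate that matches the inhibited parent and ignores piericidin is background, and correcting it for one-quarter content would inflate it fourfold. I will normalize only rates clearly above that level. Content gets reported separately, using 100 µM dNADH and 500 µM APAD⁺ with piericidin, plus alamethicin for membranes, at A400 minus A450 (3.16 mM⁻¹ cm⁻¹).

Even an assembled, inactive variant might just lack a functional N2 cluster, so I will leave mechanism to spectroscopy.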